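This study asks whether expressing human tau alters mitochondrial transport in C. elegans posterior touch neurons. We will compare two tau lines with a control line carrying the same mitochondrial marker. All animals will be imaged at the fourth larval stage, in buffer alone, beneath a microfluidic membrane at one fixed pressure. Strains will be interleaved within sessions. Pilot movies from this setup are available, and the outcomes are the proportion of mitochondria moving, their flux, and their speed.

Transport measurements depend partly on how the worm is held still. In these neurons, 3 mM levamisole appears, on limited evidence, to roughly double the moving fraction while reducing anterograde speed. That becomes a problem when groups differ in drug exposure or when treated animals supply a baseline. Here every animal is in buffer alone under the same restraint, so we will compare strains directly, with no drug calibration groups or correction.

1. We will record the same axonal region for the same duration in each animal, at three frames per second. Files will be coded so that the scorer does not know the strain.

2. A mitochondrion will count as moving if it travels at least 0.6 μm over five frames. We will confirm that stationary jitter stays below this cutoff and that small, dim mitochondria are equally detectable in all three lines.

3. For each animal, the moving fraction will be the number moving divided by the total. Flux per hour per 100 μm will be 100 times the number moving, divided by the product of hours recorded and micrometers observed. Flux and speed will each be split into anterograde and retrograde values.

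4. The animal will be the unit of analysis. We will compare strains by analysis of variance, followed by corrected pairwise tests, and give differences with confidence intervals. Sample size will be set beforehand from the pilot variance, with particular attention to flux because it is noisier than the moving fraction.

5. Each outcome will be reported separately, since tau could change how many mitochondria move without changing how fast they travel.

Differences from the control that appear in both tau lines will be interpreted as effects of tau expression. The conclusions will apply to mechanically restrained larvae, which may differ from freely moving animals.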